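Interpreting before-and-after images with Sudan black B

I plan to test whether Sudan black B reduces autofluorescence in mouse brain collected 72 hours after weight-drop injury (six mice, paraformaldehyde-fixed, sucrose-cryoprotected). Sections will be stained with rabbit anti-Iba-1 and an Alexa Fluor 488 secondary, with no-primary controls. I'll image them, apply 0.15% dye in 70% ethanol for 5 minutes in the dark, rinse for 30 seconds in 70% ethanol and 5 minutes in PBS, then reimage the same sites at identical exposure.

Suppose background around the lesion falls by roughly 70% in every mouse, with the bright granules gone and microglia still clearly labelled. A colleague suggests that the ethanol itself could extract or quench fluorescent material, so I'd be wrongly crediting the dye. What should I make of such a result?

You should conclude that Sudan black B substantially reduces autofluorescence in this tissue while preserving useful Iba-1 labelling.

For ethanol to explain the drop, most of the fluorescent material would have to dissolve or be permanently quenched in under six minutes. The bright granules are probably lipofuscin-like material and blood breakdown products held in fixed tissue. These, like fixative-induced fluorescence, survive even the much longer alcohol exposures of paraffin processing. Any reversible solvent effect should disappear in PBS. Sudan black, by contrast, accumulates in lipid-rich granules and absorbs light, which fits their disappearance. Ethanol might contribute slightly, but it is not a plausible cause of a consistent 70% fall.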